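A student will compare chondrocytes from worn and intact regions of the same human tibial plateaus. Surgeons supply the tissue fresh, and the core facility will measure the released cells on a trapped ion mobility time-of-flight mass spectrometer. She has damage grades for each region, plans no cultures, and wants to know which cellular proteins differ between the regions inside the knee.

**What should she do before releasing the cells?**
She should fix fragments from both regions in 0.1% paraformaldehyde for 2 hours at 4°C, wash in PBS, and then digest. Living chondrocytes remodel their proteins during isolation, whichever instrument measures them afterward.

**Would a quick digest with a translation inhibitor suffice?**
She cannot rely on it, because signaling and degradation continue, depleting short-lived proteins.

**Will fixed tissue still be usable?**
Yes. Such light crosslinking allows cell release and quantification of roughly 7,000 proteins, depending on the instrument, giving an approximation of the native state.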